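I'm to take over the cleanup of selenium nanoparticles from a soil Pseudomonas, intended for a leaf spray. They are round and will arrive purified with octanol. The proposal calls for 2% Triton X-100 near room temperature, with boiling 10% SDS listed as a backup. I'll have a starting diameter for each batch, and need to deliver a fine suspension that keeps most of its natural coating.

Keeping the coating won't guarantee a fine suspension. Triton strips less than boiling SDS but can clump particles more. SDS outcomes vary between labs for reasons unknown, from essentially steady diameter to stepwise growth with coating loss, even within a strain.

I'll therefore compare untreated material with water, Triton and SDS portions, all three rinsed alike. Light scattering and electron microscopy will show aggregation, while separate lipid, protein and carbohydrate assays will show what coating remains. If water alone enlarges them, I'll revisit pelleting and resuspension. Then I'll drop any detergent that further harms dispersion or strips too much.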